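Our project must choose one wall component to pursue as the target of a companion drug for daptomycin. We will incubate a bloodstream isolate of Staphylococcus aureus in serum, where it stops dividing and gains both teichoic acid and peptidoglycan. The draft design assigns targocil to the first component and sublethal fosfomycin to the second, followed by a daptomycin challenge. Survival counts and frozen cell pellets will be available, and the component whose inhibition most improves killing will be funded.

Before ranking targets, we will verify that each treatment stopped its polymer from accumulating. Targocil can leave D-alanylated teichoic acid elevated in serum at doses far beyond those effective in broth, so the draft could reject a target that was never adequately inhibited.

We will therefore add separate arms with the first-step inhibitors tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml). Their advantage is documented in only one strain background, so they face the same check. From pellets matched for cell number, we will measure teichoic acid on alcian blue-stained native gels, its D-alanine enzymatically, and peptidoglycan by dry weight.

An arm enters the ranking only if viability holds and (inhibitor − broth)/(serum − broth) is near zero for its target. Failing arms will be repeated with another dose or drug. All challenges will take place in serum to match protein binding.

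The two first-step inhibitors must agree, since tunicamycin can also affect peptidoglycan. If verified blocks leave survival unchanged, we will conclude that the additional teichoic acid is dispensable, while pre-existing polymer may still matter.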